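When does a failed quality check mislead? DNA from phenolic-rich roots, purified with an inhibitor-removing soil kit, can have terrible purity ratios and still support fungal PCR. Absorbing ultraviolet light and blocking polymerase are different properties. Any screen based on a dispensable property wastes valid material until somebody tests the rejects directly.

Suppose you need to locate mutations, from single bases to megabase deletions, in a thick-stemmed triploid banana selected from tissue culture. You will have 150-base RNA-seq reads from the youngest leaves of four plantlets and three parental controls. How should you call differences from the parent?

Calling requires a screen, and the customary one, agreement among replicates, tests a property that real deletions can lack. Plantlets may contain different deletions or mixed cell lineages. Like the dirty-looking extract, the line's leading deletion could be discarded untested, leaving large events undercounted. Point markers do need to be consistent, however, so keep two lists.

1. Select sites heterozygous in all parental controls, with depth above 10 and over five reads per allele.
2. For large events, compare each plantlet separately with that baseline. Keep runs of allele loss across neighbouring genes, including partial and sample-specific ones.
3. Sequence two sites per run in genomic DNA from dozens of plantlets and several organs each, alongside the parent.
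4. For point markers, require presence in all four plantlets and absence from the parent and related cultivars, then validate in independent plants.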